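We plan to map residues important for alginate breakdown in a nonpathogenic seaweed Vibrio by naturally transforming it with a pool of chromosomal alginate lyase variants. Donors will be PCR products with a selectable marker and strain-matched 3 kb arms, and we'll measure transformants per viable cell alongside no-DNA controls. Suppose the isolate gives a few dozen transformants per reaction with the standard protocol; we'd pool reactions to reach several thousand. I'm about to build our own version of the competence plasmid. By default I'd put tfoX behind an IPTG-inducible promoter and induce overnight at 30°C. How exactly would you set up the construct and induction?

The required yield sets the design. At roughly 30 transformants per reaction, 3,000 colonies take about 100 reactions, and each independent library costs that again. Pooling is feasible, but some colonies will acquire the marker without the variant, so useful coverage will be lower than the count suggests. Since the plasmid has not yet been built, it is worth asking what limits transformation.

Strain-matched 3 kb arms make inadequate homology unlikely, and the no-DNA controls will expose spontaneous resistance. Incomplete competence is harder to dismiss. In well-characterized vibrios, TfoX induces the uptake pilus, but full expression of comEA and comEC also requires QstR, which depends on both TfoX and the quorum-sensing regulator HapR/LuxR. That branch also represses Dns, the nuclease that destroys donor DNA. An environmental isolate with weak quorum signaling can therefore transform poorly however much TfoX it makes. Whether this isolate has that limitation is a guess, but including qstR now costs only one short additional fragment.

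A suitable construct is a mobilizable, low- to medium-copy Vibrio vector carrying lacIq and Ptac driving the isolate's own tfoX and qstR, each with a ribosome binding site, followed by a terminator. Its resistance marker must differ from the donor's. Reasonable starting conditions are overnight growth in salt-supplemented LB with plasmid selection and 100 µM IPTG, at 30°C provided the isolate grows well there. The culture is then diluted about fiftyfold into 350 µL of artificial seawater with IPTG and a few hundred nanograms of donor, left static for about five hours, and recovered in rich medium for one to two hours before selection. Serious toxicity from overexpression would appear in the viable counts already planned.

The avoidable risk is committing to a hundred reactions with only part of the competence program switched on. The plasmid should therefore carry inducible tfoX and qstR together, with the first measured yield determining how many reactions to pool.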